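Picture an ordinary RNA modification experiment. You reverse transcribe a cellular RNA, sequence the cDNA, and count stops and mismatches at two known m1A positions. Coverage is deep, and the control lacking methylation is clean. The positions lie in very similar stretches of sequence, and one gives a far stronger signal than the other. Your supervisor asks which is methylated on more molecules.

You cannot tell yet, even tentatively. Whenever the enzyme crosses m1A and inserts T, that molecule looks unmodified. Your signal is therefore occupancy multiplied by a detection probability, and that probability can differ greatly despite similar flanks. The evidence is narrow, but it rules out assuming equality. Extra reads will not help, and a calibration on short matching oligonucleotides may fail in native RNA. Treat each signal as a minimum. Then isolate a fragment around each site from the same preparation, quantify its m1A by LC-MS with an isotope-labelled standard, and compare those values.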